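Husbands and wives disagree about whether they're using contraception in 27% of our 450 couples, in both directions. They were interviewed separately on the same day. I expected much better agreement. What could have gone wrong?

Quite possibly nothing went wrong. Disagreement of this order is common when spouses are interviewed separately, and 27% is believable. It usually has a few ordinary sources:

1. They interpret "using" differently. Condoms, withdrawal and rhythm are occasional, and husbands tend to report them more. Compare answers by method, then recalculate for modern methods only.

2. The husband doesn't know. When only the wife reports injectables, pills or an implant, she may be using them privately. When only he does, he may not know she has stopped.

3. They are answering about different partners. Check polygynous couples separately, and whether his question named this wife.

The quickest way to see which applies is to cross-tabulate her method against his. While there, verify couple linkage and yes/no coding, and look for clustering by interviewer. If those are clean, carry on with the analysis.

Report the four groups (both, neither, wife only and husband only) with kappa. I'd use the wife's report for the main estimate, for comparability with most surveys, and show "either reports" and "both report" as sensitivity analyses. Next time, prompt each method, specify the partner and period, and ask her whether he knows.

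Don't go back to couples to reconcile their answers, because that could expose a woman's covert use and put her at risk.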